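When does a standard condition stop being a good guide? A drug embedded in acid-resistant polymer can release nicely in standard simulated gut fluid, but poorly at the lower pH of a fed monkey's intestine. The polymer scarcely dissolves there, probably letting the drug crystallize.

The error runs the other way for APE1, a DNA repair enzyme. Peptide-bearing lesions seem resistant in its usual buffer, even with excess enzyme, yet are slowly cut with little magnesium and mild acidity, for unknown reasons. Either way, one setting misrepresents the material.

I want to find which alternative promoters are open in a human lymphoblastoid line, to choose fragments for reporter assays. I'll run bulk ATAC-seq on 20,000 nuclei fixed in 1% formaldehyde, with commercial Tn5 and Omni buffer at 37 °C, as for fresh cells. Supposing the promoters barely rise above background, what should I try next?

I'd be trusting a default on modified material, whose working range may lie elsewhere. My crosslinked chromatin resembles the peptide-bearing DNA, in pattern only: I could call usable promoters closed, then waste enzyme chasing them.

My adjustment, though, is temperature. Fixed lymphoblastoid nuclei gain about 1.5-fold in transcription start site enrichment at 55 °C, where native nuclei lose some. The evidence is narrow, so I'll split one fixed preparation between 37 °C and 55 °C for 30 minutes. I'll expect more mitochondrial reads and slightly thinner enhancer coverage from the hotter tube, and adopt 55 °C if my candidate promoters stand out better.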